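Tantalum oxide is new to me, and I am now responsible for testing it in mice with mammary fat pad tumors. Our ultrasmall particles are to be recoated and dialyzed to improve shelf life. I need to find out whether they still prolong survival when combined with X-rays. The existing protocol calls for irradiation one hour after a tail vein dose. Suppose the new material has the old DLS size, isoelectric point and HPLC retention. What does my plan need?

A rushed survival curve could blame the coating for lost potency when I had simply irradiated at the wrong time. Metal-exchanged polysiloxane particles can match their parent on these three tests yet circulate longer in mice and stay in tumor for a day instead of hours. Tantalum oxide is a different material, so I will regard its kinetics after recoating as unknown.

I will begin cheaply, with about three mice per formulation at the same intravenous mass dose, measuring blood tantalum shortly after injection and at 1, 4 and 24 hours. Overlapping curves would leave me only to confirm tumor uptake at one hour before keeping the protocol.

Separated curves mean mapping the tissues. For that I need three mice per formulation at each of 1, 4 and 24 hours and 7 days, making 24 animals plus uninjected controls. I will collect blood, tumor, major organs and the skin and muscle within the field. Each sample gets weighed and microwave-digested for ICP-MS. The polysiloxane recipe uses 69% nitric acid, but tantalum oxide resists that, so I will have our facility use its tantalum digestion.

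I will also run fresh particles of both kinds by Taylor dispersion at 1 g/L in 10 mM Tris, 125 mM NaCl, pH 7.4. It may catch a 1–2 nm increase hidden from DLS. Kidney filtration drops steeply around 6–8 nm, so losing small particles during dialysis could slow clearance. Changed protein binding or slower breakdown could too, and sizing in buffer could miss those, so the animals decide the schedule.

Rapid washout means irradiating at peak uptake, with 30 minutes as my starting value. Retention means waiting for blood to clear, starting from 24 hours, a workable choice whose benefit over earlier exposure is unsettled. I will order the six mice for blood sampling now and book the survival study once tumor measurements support an interval.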